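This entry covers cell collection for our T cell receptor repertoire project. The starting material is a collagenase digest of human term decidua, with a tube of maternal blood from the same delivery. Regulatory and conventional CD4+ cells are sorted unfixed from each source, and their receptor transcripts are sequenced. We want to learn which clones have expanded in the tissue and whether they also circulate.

Some decidual Tregs display CD127, so excluding it could hide their clones.

1. Collect decidual Tregs as CD25-high CD26-low, ignoring CD127, because CD26 separates the lineages better here.
2. Take CD25-low/intermediate cells as conventional, with a gap between gates. Retain PD-1-high cells, since those lacking FOXP3 are probably expanded effectors.
3. Gate blood by CD25/CD127, which remains suitable there.
4. Check both Treg gating schemes for purity and recovery against FOXP3/Helios staining of spare decidual cells from several donors, because findings elsewhere are mixed.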